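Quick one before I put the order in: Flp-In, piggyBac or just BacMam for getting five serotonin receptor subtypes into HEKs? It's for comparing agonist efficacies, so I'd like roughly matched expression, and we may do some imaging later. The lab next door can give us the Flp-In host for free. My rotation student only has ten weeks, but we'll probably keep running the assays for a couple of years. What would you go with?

I'd go with Flp-In. The host is free, all five receptors go into the same locus, and stable lines suit two years of assays. Expect usable pools in four to six weeks.

Order the receptors in pcDNA5/FRT, or pcDNA5/FRT/TO if the host is T-REx, which lets you tune expression with doxycycline. Give each the same signal peptide and N-terminal SNAP tag for quantification and imaging, checking function against untagged receptor. Transfect pOG44 and receptor plasmid at 9:1 without Zeocin, then start hygromycin at about 100 µg/ml after 48 hours, alongside a mock. Your student can develop the assays on transients meanwhile.

The alternatives win in particular cases:

- Choose piggyBac if a subtype expresses too poorly from one copy, accepting variable copy number and probably a sort.
- BacMam is better if you need adjustable expression across several cell types, but making five viruses would eat into the rotation.

A shared locus won't guarantee equal surface expression between subtypes, and with some receptors, cells within one pool range from undetectable to very bright. Measure each pool by flow against parental cells, and sort or clone any that are very mixed, rechecking afterwards. Compare agonists against serotonin at each subtype, ideally with an operational model. Use dialysed serum too, because ordinary serum contains enough serotonin to desensitise your receptors.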